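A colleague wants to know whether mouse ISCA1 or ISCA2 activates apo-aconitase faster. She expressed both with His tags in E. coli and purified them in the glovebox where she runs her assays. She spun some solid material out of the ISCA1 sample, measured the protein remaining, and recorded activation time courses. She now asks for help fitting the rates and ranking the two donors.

Purifying both donors anaerobically looks safe, but ISCA1 can precipitate under conditions that suit ISCA2, so her ranking could reflect preparation damage. Air-purified ISCA1 can remain soluble with nearly full, transferable [2Fe–2S] loading. Labs report mixed outcomes, so before fitting, she should purify half an ISCA1 pellet in each atmosphere using identical buffers.

Compare UV-visible spectra first, since oxygen can alter clusters without removing them. If they match, take whichever gives more soluble, loaded protein. If they differ, default to anaerobic purification. If only air works, establish cluster type independently by whole-cell Mössbauer spectroscopy. Then repeat the assays anaerobically.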